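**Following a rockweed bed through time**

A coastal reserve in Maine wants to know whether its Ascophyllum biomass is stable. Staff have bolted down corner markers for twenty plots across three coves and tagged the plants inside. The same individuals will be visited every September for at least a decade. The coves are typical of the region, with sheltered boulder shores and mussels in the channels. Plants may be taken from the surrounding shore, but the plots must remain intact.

A monitoring measurement has to work in every year of the series. Length times maximum circumference squared is the best predictor for clean plants, but a heavy mussel settlement binds the canopy with byssus threads. The enclosed animals widen the bundle, and 10% more circumference becomes about 20% more apparent biomass. Variable settlement then passes for growth and decline. Freeing the shoots is no remedy, since it breaks them. Wherever mussels can settle, measure near the base from the first year.

Define an individual as all the shoots sharing a holdfast. Tally those below 2 cm, and measure the rest from holdfast to longest tip to obtain L. For those exceeding 10 cm, also pass a tape around all shoots 2–3 cm above the holdfast to obtain c. Standardise its position and tightness, as this reading is sensitive to error too. Record any fouling and leave tangles alone.

Next, apply the same procedure to about 200 individuals outside the plots, and harvest, clean and weigh them to obtain mass, B. Fit

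ln(B) = a + b ln(L × c).

Compare this model with versions using L × c² and length only. Fit the 2–10 cm class separately on ln(L), and combine coves only after testing for different slopes. Predict each mass as exp(fitted value + s²/2), where the residual variance s² corrects back-transformation bias. Sum the masses and divide by plot area.

Expect roughly double the log-scale scatter that maximum circumference would give. This is the price of repeatability, and it makes plot totals more dependable than small changes in single plants.

The case against maximum circumference rests on limited field experience, and neither inflation nor breakage has been quantified. Check your results by remeasuring a subset and harvesting nearby quadrats, remembering that a mismatch may reflect location as well as method.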